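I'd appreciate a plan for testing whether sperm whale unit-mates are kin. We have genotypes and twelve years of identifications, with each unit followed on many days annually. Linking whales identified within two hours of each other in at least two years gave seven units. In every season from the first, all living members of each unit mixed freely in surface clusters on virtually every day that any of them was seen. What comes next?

Links made by this rule never lapse, so a long record can lump units that gradually merged or matrilines that often travel apart. That requires subsets to have spent time separately. Your unit-mates have been together throughout every well-observed season, so use the seven units as they stand.

Build one matrix of pairwise relatedness and another coding shared membership as 1 or 0. Correlate them, then repeatedly permute whale identities in one, moving rows and columns together, to obtain a p-value. Report mean relatedness within and between units.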